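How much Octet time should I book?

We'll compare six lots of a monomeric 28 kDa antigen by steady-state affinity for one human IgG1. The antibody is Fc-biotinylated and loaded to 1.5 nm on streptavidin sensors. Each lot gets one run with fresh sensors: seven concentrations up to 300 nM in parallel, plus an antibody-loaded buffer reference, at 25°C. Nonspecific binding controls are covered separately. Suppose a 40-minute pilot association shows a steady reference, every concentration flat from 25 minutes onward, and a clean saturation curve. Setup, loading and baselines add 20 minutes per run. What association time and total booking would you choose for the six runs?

Your association time is set by the slowest trace. For simple binding, the observed rate is the on-rate times concentration plus the off-rate, so the lowest concentration equilibrates last, and stopping early would make affinity look weaker. In your pilot even that trace is flat from 25 to 40 minutes. The steady reference also argues against a false plateau produced by antibody loss cancelling continued binding.

Loading to 1.5 nm might raise questions about avidity or transport limitation. A monomeric antigen should bind each IgG arm independently, though, and slow transport changes how quickly equilibrium arrives without moving it. Any such delay is already included in your pilot. The tip also carries very little antibody relative to the antigen in a normal well at nanomolar concentrations, so I see no reason to change a loading that gives a clean saturation curve.

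Could another lot be slower? One with a faster off-rate would settle sooner, while one with less active antigen would settle somewhat later. These are lots of the same protein, so a few minutes of margin should cover ordinary differences, and a grossly different lot would reveal itself by still climbing. You also need no dissociation or regeneration time, because you are fitting plateau responses and using fresh sensors.

Evaporation is the remaining consideration. A single run at 25°C is shorter than the pilot that already behaved well. Samples for the last run would, however, risk concentrating if they sat in open wells from the start of the session, which could resemble a lot difference. Just keep each dilution series capped until its run.

I would use a 30-minute association and average the response over the final five minutes, all of which falls within your demonstrated plateau. Adding 20 minutes for setup, loading and baselines gives 50 minutes per lot, or 300 minutes for all six. I am confident that is enough for this comparison, so book five hours.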